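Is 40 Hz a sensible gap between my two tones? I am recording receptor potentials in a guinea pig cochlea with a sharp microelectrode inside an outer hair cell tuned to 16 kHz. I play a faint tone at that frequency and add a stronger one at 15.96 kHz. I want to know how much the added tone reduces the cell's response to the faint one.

The standard approach is to suppress with a nearby tone and subtract, which gives a weak signal when the electrode pools cells with opposing phases. That happens at the round window, where a suppressor an octave higher helps, although it tests a more basal place.

Your electrode is inside one cell, however, and that cell's own receptor potential dominates. Cancellation across the population is not limiting you, so keep the 40-Hz gap. Use a window that resolves both tones, such as 100 ms, extract the 16-kHz amplitudes, and report the reduction as 20 log10(amplitude alone / amplitude with both tones).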